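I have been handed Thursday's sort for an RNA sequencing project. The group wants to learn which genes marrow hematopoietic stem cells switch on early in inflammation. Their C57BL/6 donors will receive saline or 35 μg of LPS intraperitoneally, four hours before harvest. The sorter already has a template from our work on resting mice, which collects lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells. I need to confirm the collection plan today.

My concern is which cells will reach the tube. By harvest, LPS will have pushed CD201 transcript and surface protein well down, although the conventionally defined stem cell pool should be about the same size. The template would therefore send responding cells to waste. I would get a low yield that looked like depletion, then sequence the unrepresentative remainder. No later analysis could restore the discarded cells.

I will delete the last gate and collect live singlets that are lineage-negative, c-Kit⁺, Sca-1⁺, CD48⁻ and CD150⁺ from both groups. Swapping Sca-1 for CD201 would bring the same bias back.

The CD201 antibody can stay in as a readout. I will place its threshold with a fluorescence-minus-one tube and record brightness and the sizes of both subsets for each donor. I cannot dismiss the negative cells as impurities, since those from resting mice can make multiple lineages, despite weaker engraftment.

Support for this gate's stability is narrow, so before collecting I will check that Sca-1 and c-Kit profiles look alike between groups.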